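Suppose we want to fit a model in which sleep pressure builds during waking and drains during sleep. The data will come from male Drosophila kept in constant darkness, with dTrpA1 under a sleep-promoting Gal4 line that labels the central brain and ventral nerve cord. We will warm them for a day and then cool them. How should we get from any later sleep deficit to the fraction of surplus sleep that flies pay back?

The cord is activated too. Therefore, deficit = compensation + any activation after-effect, and deficit/surplus measures payback only if the second term is zero. Parental controls activate nothing, so they cannot isolate it.

In dark-housed males, at least one driver still induces sleep but loses its deficit when tsh-Gal80 suppresses cord expression. The phases need different cells.

So run both versions together, confirm suppression, and calculate surplus and deficit separately against baseline and parents. If surpluses match but Gal80 shrinks the deficit, exclude the original deficit from the payback fit.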